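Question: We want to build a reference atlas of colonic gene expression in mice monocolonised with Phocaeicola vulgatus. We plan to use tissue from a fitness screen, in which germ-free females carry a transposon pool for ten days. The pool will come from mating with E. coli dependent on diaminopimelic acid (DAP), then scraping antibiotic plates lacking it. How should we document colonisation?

Best answer: "Monocolonised" claims that everything else is absent, yet your inoculum starts as a mixture. Leftovers from a mixture can flourish where nothing else lives, so your method must be able to see them.

The antibiotic usually spares the donor, and omitting DAP does not always finish it off, for reasons that remain unsettled. If it reaches the colon, your atlas could list responses to E. coli or its metabolites under P. vulgatus, while recipient-specific qPCR looked perfect.

First plate the outgrown pool aerobically, with and without DAP. Then, regardless of the outcome, use shotgun taxonomic profiling on stool, with germ-free samples, extraction blanks and a donor spike. Confirm E. coli by culture and donor markers, since gavage can leave DNA from dead cells. Label tissue monocolonised only where the recipient alone is detected, and state the detection limit.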